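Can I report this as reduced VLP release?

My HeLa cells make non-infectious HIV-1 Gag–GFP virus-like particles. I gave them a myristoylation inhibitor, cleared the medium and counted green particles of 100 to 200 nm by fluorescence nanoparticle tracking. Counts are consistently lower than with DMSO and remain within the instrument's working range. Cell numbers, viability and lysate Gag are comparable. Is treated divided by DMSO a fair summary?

Best answer: Yes, it is. The trouble with these inhibitors arises when release is judged by p24 ELISA on whole medium. That assay also detects soluble, unassembled Gag, so its signal can climb even as particle production collapses. You counted individual fluorescent objects of particle size, and free Gag–GFP molecules do not register as such objects. Divide each treated count by its matched DMSO count, using the same acquisition settings and correcting for dilution. Report the ratio, with its variation across independent experiments, as reduced release of fluorescent particles.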